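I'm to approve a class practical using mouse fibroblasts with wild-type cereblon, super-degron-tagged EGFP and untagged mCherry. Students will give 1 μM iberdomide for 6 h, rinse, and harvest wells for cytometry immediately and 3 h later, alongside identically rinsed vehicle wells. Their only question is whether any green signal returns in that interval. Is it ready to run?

Rinsing might disturb expression, but the vehicle wells cover that. What makes me pause is a dose far beyond saturation, followed by an attempt to reverse it. A treatment that heavy can go on acting after removal, probably because some stays in the cells. With this reporter, 1 μM gives a rise at 3 h and a fall by 6 h. For recovery that holds overnight, I'd use 10 nM, which depletes almost as fast.

To mislead anyone, though, that fall has to bear on the claim being made. The students are asking only whether signal rises in the first three hours, and at this dose it does. Whatever would have happened after harvest can't change their answer. I'll approve the practical as written: 1 μM, the usual rinse, and both harvests compared with vehicle.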